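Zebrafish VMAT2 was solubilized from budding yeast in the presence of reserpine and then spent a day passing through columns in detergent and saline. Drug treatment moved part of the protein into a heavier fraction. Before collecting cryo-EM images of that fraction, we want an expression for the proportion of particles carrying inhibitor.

Let f₀ be occupancy after extraction. After time t without free drug, f = f₀ exp(−kt), where k is the dissociation rate constant. Near-irreversibility in energized vesicles fixes neither parameter in detergent, so f could be zero.

Restoring free drug permits binding, even without a gradient. Hence, treat purified protein with excess reserpine, starting at 100 µM for two hours on ice.

Elution volume supplies neither f nor subunit count, since a captured yeast complex also adds size. Identify the fraction by mass spectrometry. Retention differs among labs, so verify it using maps with and without redosing.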